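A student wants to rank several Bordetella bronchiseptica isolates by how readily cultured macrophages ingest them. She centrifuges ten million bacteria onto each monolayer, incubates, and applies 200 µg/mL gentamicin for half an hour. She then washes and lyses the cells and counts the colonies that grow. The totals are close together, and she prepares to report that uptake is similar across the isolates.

**Why might different isolates give nearly equal totals?**

They may share a large background of extracellular survivors. If one bacterium in a thousand escapes the drug, 10,000 remain before washing, and adherent ones persist afterward. The intracellular yield may be only about 1,000, so real differences get buried.

**How should she choose the antibiotic concentration?**

She should give ten million bacteria of each isolate 30 minutes at 37 °C in cell-free medium containing 0.25, 0.5, 1 or 2 mg/mL, then wash and plate each sample in full. The right dose is the lowest that leaves no colonies on repetition. About 1 mg/mL is a sensible expectation, but it rests on limited evidence and may vary by isolate.

**What else must change for the ranking to be meaningful?**

She should omit centrifugation, because it helps cytotoxic isolates rupture macrophage membranes and so exposes ingested bacteria to gentamicin. An undisturbed hour at around 100 bacteria per cell is a reasonable start. If lactate dehydrogenase in the medium after treatment exceeds the uninfected level, she needs a lighter or shorter infection.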